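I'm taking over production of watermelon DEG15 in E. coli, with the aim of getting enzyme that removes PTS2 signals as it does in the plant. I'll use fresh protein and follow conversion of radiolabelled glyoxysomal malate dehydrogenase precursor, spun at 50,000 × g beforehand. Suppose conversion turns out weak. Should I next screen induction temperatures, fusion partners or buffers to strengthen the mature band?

Aggregated substrate is the obvious suspect for weak conversion, but the spin should remove it. What bothers me is that all three screens would pick winners by one undemanding reaction. If an unwanted activity gives the same product as the wanted one, optimising the yield can enrich either, and I won't see which.

Here the unwanted activity is DEG15's general proteolysis. This precursor's junction is unusually easy to cut, and unrelated proteases also turn it into the mature form. I could spend weeks improving a nonspecific enzyme and call it progress.

Even complete conversion wouldn't show native processing, so my next move is to translate thiolase and glyoxysomal citrate synthase precursors. I'll incubate at 30°C for three hours and overnight, and count a condition as successful only if both give sharp mature bands that buffer and inactive enzyme don't. I'll try 2 mM calcium plus calmodulin without expecting a rescue, since soluble bacterial enzyme may fail regardless, possibly through incomplete folding. If nothing passes, I'll hold to the criterion and move to complementing a deg15 knockout plant.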